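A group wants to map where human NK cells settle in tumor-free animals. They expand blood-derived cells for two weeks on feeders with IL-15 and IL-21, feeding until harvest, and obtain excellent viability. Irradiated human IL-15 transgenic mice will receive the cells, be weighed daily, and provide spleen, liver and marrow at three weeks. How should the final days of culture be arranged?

Wash the cells and culture them without cytokines for the last two to four days. The reasoning starts with expansion, which leaves cells highly activated. A harvest wash removes cytokines but preserves that state. Transferred cells therefore release IFN-γ, and with some donors the mice lose considerable weight within two days. Activation needs time to subside, so withdrawal must precede injection. Because the recipients make human IL-15, engraftment need not suffer.

This mechanism is inferred and the evidence is thin. Verify stable weight, minimal plasma human IFN-γ and persistence for each donor.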